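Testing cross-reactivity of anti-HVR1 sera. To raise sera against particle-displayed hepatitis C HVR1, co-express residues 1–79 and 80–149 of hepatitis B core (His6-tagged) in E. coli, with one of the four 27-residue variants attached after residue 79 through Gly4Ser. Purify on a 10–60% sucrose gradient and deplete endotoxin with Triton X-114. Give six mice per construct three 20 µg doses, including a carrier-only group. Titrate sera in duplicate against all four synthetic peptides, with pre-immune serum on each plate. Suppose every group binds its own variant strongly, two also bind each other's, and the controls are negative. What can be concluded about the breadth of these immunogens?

Let's follow one subunit from the bacterium to the mouse. Its two fragments are made in the same cell, find each other and fold into the core structure. The split lies at the tip of the spike, so our peptide hangs from a flexible linker with its far end free, putting little strain on the fold. Dimers assemble into shells, which sediment well into the sucrose while loose subunits stay near the top. The shells then meet cycles of cold and warmth in Triton X-114, a mild detergent that these robust, lipid-free particles generally tolerate, before storage and injection.

Could one variant nevertheless arrive as fragments or aggregates? That could weaken its response and make it look narrow simply because its titre is low. But the design and gradient both work against this, and every group binds its own peptide strongly. Malformation would have to change which parts of a flexible peptide are recognized while sparing that strong response, which is unlikely to explain our pattern. Electron microscopy would confirm particle shape, but the binding result doesn't depend on it.

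Now let's follow an antibody onto the plate. It might have been raised against core, the tag or the linker, but it meets only synthetic HVR1 peptide. The negative carrier-only and pre-immune sera argue against general stickiness, and recognition of something common to all constructs would not readily single out one reciprocal pair. A shared epitope in those two variants is the simpler explanation.

We can conclude that all four constructs are immunogenic and that their breadth is limited within this panel. Two elicit reciprocally cross-reactive antibodies, each covering two of the four variants, while the other two are variant-specific at this assay's sensitivity. None covers all four. We should report heterologous titres relative to homologous ones and describe this as peptide-binding breadth, since neutralization needs its own assay.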